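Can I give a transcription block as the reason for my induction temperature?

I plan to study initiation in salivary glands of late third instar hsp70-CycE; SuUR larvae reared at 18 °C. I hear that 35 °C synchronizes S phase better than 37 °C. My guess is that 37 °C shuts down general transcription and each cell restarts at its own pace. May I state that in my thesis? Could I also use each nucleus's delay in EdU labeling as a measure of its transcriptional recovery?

You can state the effect firmly, but offer the mechanism only as a possibility, and don't use the delay as a measure of transcription.

In these glands, half an hour at 35 °C gives groups of very early S-phase nuclei in every gland 70 minutes later, and all nuclei are replicating by 90 minutes. After 37 °C, some glands have begun by 70 minutes, but entry is dispersed and labeling takes roughly two to three hours to become complete. Keep that last figure approximate.

Your explanation is reasonable but unproven. Other kinds of heat stress could postpone entry too, and EdU would look the same either way. Treating the delay as transcriptional recovery would assume the very link you need to demonstrate. That would require measuring new transcription directly, and even a correlation with entry would fall short of showing cause.

For the thesis, you could write: "A 35 °C pulse was chosen because it gives more synchronous S-phase entry than 37 °C in this system. Uneven recovery from transcriptional inhibition may contribute to the difference."

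Your initiation work does not depend on the answer. Run it this way:

1. Take larvae that are almost ready to pupate, so that few nuclei are replicating naturally.
2. Warm them at 35 °C for 30 minutes.
3. Leave them at room temperature to recover.
4. Dissect 70 minutes after the pulse for the earliest nuclei, or at 90 minutes to have them all in S phase.
5. Expose the glands to 4 µM EdU for 7–10 minutes and fix right away.
6. Verify both times in your stock against unshocked larvae of the same stage, whose glands won't label completely.
7. Grade the patterns as well as counting labeled nuclei, because the synchrony is only partial.

Use 35 °C, justify it by the tighter entry, and put the transcription idea in your discussion as a hypothesis.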